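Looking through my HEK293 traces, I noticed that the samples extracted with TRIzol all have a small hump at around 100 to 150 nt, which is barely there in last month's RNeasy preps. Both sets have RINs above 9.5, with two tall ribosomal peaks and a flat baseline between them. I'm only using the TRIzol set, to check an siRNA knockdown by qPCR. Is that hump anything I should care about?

No, that hump is normal small RNA, mostly tRNA along with 5S and 5.8S rRNA. TRIzol recovers these, whereas a standard RNeasy prep loses most RNA below about 200 nt. With RINs above 9.5 and a flat baseline, your RNA is intact, and the hump won't interfere with qPCR.

Go ahead with the knockdown check, comparing against control siRNA samples from the same TRIzol set. TRIzol can carry over some genomic DNA, so use DNase or intron-spanning primers and include a no-RT control.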